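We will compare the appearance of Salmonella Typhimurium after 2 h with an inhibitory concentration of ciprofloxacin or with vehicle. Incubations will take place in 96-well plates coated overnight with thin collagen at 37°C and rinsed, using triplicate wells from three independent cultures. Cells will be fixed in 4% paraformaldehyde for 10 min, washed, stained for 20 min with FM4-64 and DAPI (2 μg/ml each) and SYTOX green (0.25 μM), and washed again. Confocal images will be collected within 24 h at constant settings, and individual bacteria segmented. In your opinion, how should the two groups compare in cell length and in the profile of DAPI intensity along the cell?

DAPI reports accessible DNA, so it is worth asking what else could shape its profile. The collagen could bind dye or add background, but a thin, rinsed protein film offers little binding compared with a nucleoid, and DAPI brightens strongly on DNA. To mislead you, the background would have to rival the nucleoid and vary along individual cells. A faint offset shared by both groups will do neither, nor will it appreciably change lengths taken from FM4-64 outlines.

SYTOX green could also dim DAPI through competition or energy transfer in cells made permeable by damage or fixation. That could affect absolute brightness, but it is unlikely to create long DNA-free regions, and any DNA masked this way would show up in green. If ciprofloxacin did nothing, you would see similar short rods with similar profiles in both groups.

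I expect the treated cells to be clearly longer and more variable, with many filaments roughly two to several times the control length. Ciprofloxacin traps gyrase and topoisomerase IV on DNA, stalling replication and segregation, while the SOS response blocks division through SulA as growth continues. Vehicle cells should be rods of roughly 2–4 μm, with one or two DAPI peaks occupying much of their length. Treated cells should typically show DNA concentrated around midcell, sometimes in a few irregular masses, with long, dim stretches towards the poles. Plotting background-subtracted, normalized intensity against fractional cell length should show this well.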